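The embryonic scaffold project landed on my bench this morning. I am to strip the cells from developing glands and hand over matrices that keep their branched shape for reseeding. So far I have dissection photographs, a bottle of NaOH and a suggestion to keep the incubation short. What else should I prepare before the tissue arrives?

Crosslink the intact glands first, for 5 minutes at room temperature in freshly made 5 mM EDC, a carbodiimide, in 0.1 M MES at pH 4.7. I will do that and rinse before any solvent or alkali touches them. A short NaOH incubation alone will not protect me, because matrix this young can cave in once emptied. Brief crosslinking preserves lobules and basement membranes while leaving cell removal and reseeding possible. The evidence is qualitative and from mouse pancreas, so I will check shape and cell clearance with and without EDC.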